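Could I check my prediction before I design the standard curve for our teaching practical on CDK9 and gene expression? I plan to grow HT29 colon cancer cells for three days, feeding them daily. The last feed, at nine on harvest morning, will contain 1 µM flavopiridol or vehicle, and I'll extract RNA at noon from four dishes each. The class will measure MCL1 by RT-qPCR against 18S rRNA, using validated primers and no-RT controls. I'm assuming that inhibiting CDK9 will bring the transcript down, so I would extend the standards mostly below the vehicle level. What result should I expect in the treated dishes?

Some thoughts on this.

CDK9 releases paused RNA polymerase II into productive elongation, and 1 µM flavopiridol should stop most of that quickly. MCL1 mRNA is short-lived, with a half-life of very roughly one to two hours, so three hours without much synthesis should remove most of it.

Could the last feed push the other way? Fresh serum can induce MCL1, but these cells are fed daily, so I wouldn't expect the burst seen after starvation. The drug also arrives with the feed, and induction itself needs elongation. Any stimulation should mainly lift the vehicle dishes and widen the gap.

Next I wonder about rebound, since CDK9 inhibition frees P-TEFb from its inactive 7SK complex and some genes can recover under partial inhibition. That would matter more with a low dose or a long exposure. At 1 µM, even allowing for serum binding, the released kinase should stay inhibited. Three hours is also too short for much cell death to distort an HT29 harvest.

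That leaves the reference. A short-lived polymerase II transcript could fall alongside MCL1 and hide the effect, but 18S is made by polymerase I. Flavopiridol can disturb rRNA processing, yet the mature pool lasts for days and should barely move by noon.

I'm therefore confident that MCL1 will be lower in the treated dishes, probably around 10 to 40 percent of vehicle, or about one to three cycles later, though the size is less certain than the direction. I would go ahead with the standards as planned, using twofold dilutions from about twice the vehicle level down to one sixty-fourth of it.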